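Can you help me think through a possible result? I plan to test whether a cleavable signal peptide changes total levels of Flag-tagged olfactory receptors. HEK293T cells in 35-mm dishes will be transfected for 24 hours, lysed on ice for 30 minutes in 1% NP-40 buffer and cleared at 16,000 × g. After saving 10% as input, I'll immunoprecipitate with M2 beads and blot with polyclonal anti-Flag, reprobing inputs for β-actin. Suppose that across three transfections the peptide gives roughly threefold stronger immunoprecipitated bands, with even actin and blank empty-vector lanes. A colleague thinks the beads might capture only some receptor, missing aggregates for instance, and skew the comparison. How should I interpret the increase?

An immunoprecipitation reports the amount of tagged protein in the cleared lysate multiplied by the fraction that the beads recover. That fraction need not approach 100% for a comparison to work. It only needs to be similar between constructs, so if the beads recover half of each, a threefold difference remains threefold.

Here the signal peptide is removed during entry into the ER, leaving essentially the same receptor with the same epitope, extracted in the same detergent. M2 recognises Flag whether it is at the free N-terminus or preceded by a methionine, so cleavage should not give one construct a large binding advantage. If bead capacity were limiting, the more abundant sample would be underestimated, which would shrink the difference.

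For your colleague's explanation to account for the result, the two lysates would need to contain similar amounts of receptor, with about two thirds or more of the peptide-free version consistently escaping capture. Olfactory receptors can aggregate, but small aggregates still present many copies of an exposed, hydrophilic tag, and nothing in your result points to such selective failure. Large insoluble material is removed by the spin before it meets the beads, so your measurement refers to the NP-40-soluble pool, as is usual for this kind of lysate. Your inputs also bypass the beads altogether. Wherever their Flag signal is strong enough to read, it should show about the same increase.

Even actin supports comparable starting material, blank empty-vector lanes identify the bands as your receptor, and three transfections make a chance difference in delivery unlikely. I would interpret the result as the signal peptide raising steady-state levels of extractable receptor roughly threefold. That could reflect better synthesis and membrane insertion or slower degradation, and it is a separate matter from how much reaches the surface. Incomplete capture is no reason to discount the increase.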